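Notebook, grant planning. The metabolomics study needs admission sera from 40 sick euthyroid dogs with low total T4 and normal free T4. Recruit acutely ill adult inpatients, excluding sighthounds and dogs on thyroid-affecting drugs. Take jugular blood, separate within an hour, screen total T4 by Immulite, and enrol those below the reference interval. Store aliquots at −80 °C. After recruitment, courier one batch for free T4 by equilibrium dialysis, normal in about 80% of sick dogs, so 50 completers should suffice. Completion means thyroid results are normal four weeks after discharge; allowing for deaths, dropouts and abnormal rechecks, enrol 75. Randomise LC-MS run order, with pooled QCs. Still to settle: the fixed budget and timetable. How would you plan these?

Both budget and timetable follow from how many dogs you must enrol to obtain one usable case, so I would check the losses first. Prompt separation and storage at −80 °C should protect the samples, equilibrium dialysis is the appropriate free T4 method, and your exclusions remove the main breed and drug effects. The recheck guards against true hypothyroidism, and losing a third of enrolled dogs is a plausible allowance.

The 80% figure is more troublesome, because it describes sick dogs overall, whereas you enrol only those with low total T4. The two measurements are linked. Reduced protein binding can lower total T4 alone, but more severe illness also suppresses thyroid output and lowers both. Your screen therefore concentrates the dogs with low free T4, though findings on how much are mixed, and in some laboratories nearly all sick dogs with low total T4 still have normal free T4.

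As a rough illustration, suppose 35 of 100 sick dogs have low total T4, and 18 of the 20 with abnormal free T4 fall among them. Only 17 of those 35, about half, would qualify. Fifty completers would then yield about 25 cases. Deaths among the most suppressed dogs may improve the proportion in survivors, but you cannot rely on that restoring 80%. With one dialysis batch at the end, you would discover any shortfall after recruitment had closed.

I am fairly confident that 75 enrolments risks leaving you short, though unsure by how much, so I would make two changes. First, budget provisionally for roughly 120 enrolments and 80 completers, which means screening roughly 350 dogs on the assumptions above. At an illustrative six enrolments a month, allow 20 months, plus the final rechecks, LC-MS and analysis. Second, send free T4 in monthly batches, using the first 30 or so results to revise the yield, and stop recruiting once 40 dogs meet every criterion. The metabolomics can still run together at the end as planned.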